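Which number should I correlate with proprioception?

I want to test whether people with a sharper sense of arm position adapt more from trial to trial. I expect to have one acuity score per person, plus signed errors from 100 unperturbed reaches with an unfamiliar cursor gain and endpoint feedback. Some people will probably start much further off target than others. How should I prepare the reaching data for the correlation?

Correlate acuity with a rate calculated only after each person's errors have settled. Early trials give lower rates, probably because the mapping is still being learned, so an all-trial correlation could really concern starting error.

Preset a generous exclusion, perhaps 50 reaches, and confirm that learning clearly ends within it. For the rest, regress next error minus current error on current error, then flip the slope's sign. Even independent noise produces a rate near one, so describe any relationship as involving an adaptation index, without claiming better correction.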